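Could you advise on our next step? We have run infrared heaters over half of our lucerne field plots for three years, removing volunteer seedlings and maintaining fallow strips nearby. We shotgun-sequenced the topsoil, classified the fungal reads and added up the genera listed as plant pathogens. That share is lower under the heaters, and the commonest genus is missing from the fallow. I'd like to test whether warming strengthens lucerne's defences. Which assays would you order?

People usually go straight from the pooled share to defence assays, but that assumes the responding fungi attack the crop. Shotgun reads inherit the same broad labels as amplicons. Your heaters might be drying out moss that survived weeding, and reducing its parasites. Fallow strips differ in shade and moisture, so absence there identifies no host.

Hold the order until you have done the following.

1. Survey moss, liverwort and weed cover in all plots and strips.
2. Rank genera by their heated-minus-control difference in mean share, divided by the pooled difference.
3. Verify the leading assignments and read their host records.
4. Repeat your models without the leader, then without specialists on other plants. Report the original and reduced effects, including any diversity results.

Those last two steps decide the spending. A decline in plausible lucerne pathogens justifies assays, whereas a decline confined to a moss specialist gives no clear evidence about lucerne. Support for the moss explanation is limited, so check it by testing moss and lucerne tissues separately.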